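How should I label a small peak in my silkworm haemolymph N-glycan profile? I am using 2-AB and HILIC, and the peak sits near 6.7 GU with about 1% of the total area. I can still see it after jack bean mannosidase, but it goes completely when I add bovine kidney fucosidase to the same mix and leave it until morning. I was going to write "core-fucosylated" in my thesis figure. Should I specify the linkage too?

Establish that it contains fucose first. Your fucosidase may contain up to about 0.2% β-N-acetylglucosaminidase, which by morning could remove a terminal GlcNAc and let mannosidase erase a fucose-free peak.

Run glucosaminidase by itself on another aliquot. A product near 6.2 GU points to a GlcNAc cap. Then get the original peak's mass, and write "fucosylated" only if the composition includes fucose's 146.06 Da.

The side reaction is plausible but not proven, so try your lot on a capped standard lacking fucose, using the same amounts and timing.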